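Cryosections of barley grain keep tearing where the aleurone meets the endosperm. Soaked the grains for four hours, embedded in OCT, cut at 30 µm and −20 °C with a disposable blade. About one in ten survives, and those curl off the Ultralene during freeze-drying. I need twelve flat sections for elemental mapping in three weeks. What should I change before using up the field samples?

I'd switch to cutting on adhesive support, which tackles both tearing and curling. Press Kawamoto cryofilm or Kapton tape onto the block face, cut slowly with a fresh blade, and leave the section attached for mapping. Check blank tape for your elements.

The tearing probably comes from soft outer layers meeting a still dry endosperm. On spare grain, compare your four-hour soak with overnight at 4 °C, cutting each at −15 and −20 °C. Use the shortest soak that works, since soaking moves potassium and other soluble ions.

Fix the tape across a frame, freeze-dry on a prechilled block, and let it reach room temperature before venting.

If that fails within a week, glue dry grains to a stub and cut them at about 200 µm, accepting some blurring of the aleurone.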